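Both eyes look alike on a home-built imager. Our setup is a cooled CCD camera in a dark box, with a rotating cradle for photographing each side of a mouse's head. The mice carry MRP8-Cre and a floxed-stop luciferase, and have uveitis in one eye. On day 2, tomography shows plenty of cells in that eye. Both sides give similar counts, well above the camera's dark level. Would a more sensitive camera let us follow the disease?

Try changing the driver to LysM-Cre before buying hardware. Your camera already detects light, and a better one would also collect more from the tissue around the eye. With MRP8-Cre, also called S100A8-Cre, exposed skin can glow before induction, and an eye full of neutrophils may look like its healthy partner.

To investigate, give luciferin, euthanize an affected mouse, and promptly image both globes stripped of surrounding tissue. If they now differ, masking is likely.

Next, test a few LysM-Cre reporters in the same box, with pupils dilated and ears and nose screened. Begin ten minutes after luciferin and average three or four frames per view, keeping distance and exposure equal. Subtract healthy eye flux from diseased eye flux, then divide by flux from the fur on the crown. Measure all three at every session, because background drifts considerably.

Support for this driver preference is limited, so require the score to exceed baseline and sham levels and to track cytometry. It will represent myeloid cells generally, and the neutrophil proportion needs a separate assay.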